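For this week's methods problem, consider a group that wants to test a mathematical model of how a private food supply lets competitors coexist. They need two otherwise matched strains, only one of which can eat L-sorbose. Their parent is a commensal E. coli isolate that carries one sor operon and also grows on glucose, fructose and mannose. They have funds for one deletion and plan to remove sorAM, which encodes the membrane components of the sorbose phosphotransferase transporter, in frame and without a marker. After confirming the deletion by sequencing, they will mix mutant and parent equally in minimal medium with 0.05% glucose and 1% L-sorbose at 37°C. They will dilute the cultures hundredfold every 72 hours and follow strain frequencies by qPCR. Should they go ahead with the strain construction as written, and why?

What this model needs is a mutant that gains nothing from sorbose, so I first ask whether losing the transporter guarantees that.

An unmarked, in-frame deletion makes polarity unlikely and avoids a marker cost, and there is no second sor operon to compensate. But it also preserves the downstream enzymes. SorE reduces sorbose 1-phosphate to glucitol 6-phosphate, and SorD oxidizes that to fructose 6-phosphate. Any other route that imports and phosphorylates sorbose could therefore restore growth.

Is there such a route? The parent grows on glucose, fructose and mannose, whose phosphotransferase systems have overlapping specificities, and L-sorbose differs from D-fructose only in configuration at carbon 5. I might ignore weak uptake at trace concentrations, but 1% is 10 g/L divided by 180 g/mol, or about 56 mM. The regulator SorC remains too, so I cannot count on the operon staying off.

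Would slow uptake matter? The glucose should be gone within hours, leaving most of each 72-hour cycle with abundant sorbose and no glucose repression. A hundredfold dilution requires only log2(100), or about 6.6 doublings, so even one extra doubling is substantial. The parent's growth would shorten that opportunity, but serial transfer would also select for better uptake. Neither sequencing the deletion nor following frequencies would reveal that the private food had become shared.

Removing the catabolic genes as well closes this route and still takes only one deletion. The remaining risk is that stray uptake produces sorbose phosphate that the mutant cannot clear, inhibiting its growth.

I would not build the strain as written. I would spend the deletion on the whole sor operon, including sorE. Leakage in a sorAM mutant is an inferred risk, but I am fairly confident that the larger deletion will prevent growth on sorbose. Before competing the strains, I would grow the mutant alone for 72 hours in the glucose medium with and without 1% sorbose, checking that sorbose neither raises its yield nor slows its growth.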